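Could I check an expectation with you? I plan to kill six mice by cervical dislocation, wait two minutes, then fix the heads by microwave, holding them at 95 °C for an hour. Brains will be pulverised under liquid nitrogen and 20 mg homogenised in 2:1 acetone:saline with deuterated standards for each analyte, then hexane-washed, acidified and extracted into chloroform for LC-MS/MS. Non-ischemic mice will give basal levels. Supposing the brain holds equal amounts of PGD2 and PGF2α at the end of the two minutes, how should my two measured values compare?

I picture myself as a PGD2 molecule, made during those two ischemic minutes alongside an equal amount of PGF2α. The microwave quickly inactivates the enzymes around me, so any extra synthesis is brief. But then I sit in wet tissue at 95 °C for an hour. My ring is a β-hydroxy ketone, so I readily lose water, becoming PGJ2 and then its isomerised and further dehydrated products, which can react with protein thiols. I degrade over hours even at body temperature, so I am unlikely to survive this.

As PGF2α, I fare much better. My ring carries two hydroxyls and no ketone, so I lack that easy elimination route and should largely survive.

Could my deuterated twin correct the loss? It only arrives at homogenisation, so it tracks extraction but misses the heating. The non-ischemic brains cannot correct it either, since their PGD2 would also decay.

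I therefore expect measured PGD2 to be far below PGF2α, possibly near the detection limit, despite equal starting amounts. I would heat for only the seconds needed to inactivate enzymes, using focused microwaves, then chill immediately. I would check recovery by spiking both compounds into already inactivated tissue before heating.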